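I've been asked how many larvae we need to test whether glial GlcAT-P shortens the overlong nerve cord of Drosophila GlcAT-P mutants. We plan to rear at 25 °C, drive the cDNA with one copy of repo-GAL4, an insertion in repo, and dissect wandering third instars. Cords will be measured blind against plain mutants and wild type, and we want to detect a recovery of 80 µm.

Before calculating anything, I should ask what the 80 µm is measured from. My treated animals get both a cargo and the equipment for delivering it, and my baseline gets neither. Whatever the equipment does will be booked to the cargo. Fly clock researchers meet this when an overexpressed protein shifts activity between day and night: unrelated proteins can do it too, possibly through the mere burden of making them.

My equipment is the driver, a homozygous lethal insertion in a gene that glia need. Reasoning won't tell me which way it pushes, but in this mutant one copy lengthens the cord by nearly half. The evidence is thin, and reduced repo dosage is only the suspected cause. Still, that is roughly twice the recovery we hope to detect. Larvae that recovered 80 µm would look worse than plain mutants, and more dissections would only make me surer of the wrong answer.

So rescue has to be judged against mutants carrying the same driver. I'll pilot that genotype, with the same driver chromosome and imaging reporter as the rescue group, and use its spread to size the groups for an 80 µm difference between the two. I'll report that difference with its confidence interval. Wild type stays in, and plain mutants become a fourth group, to show what the driver does in our stocks.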